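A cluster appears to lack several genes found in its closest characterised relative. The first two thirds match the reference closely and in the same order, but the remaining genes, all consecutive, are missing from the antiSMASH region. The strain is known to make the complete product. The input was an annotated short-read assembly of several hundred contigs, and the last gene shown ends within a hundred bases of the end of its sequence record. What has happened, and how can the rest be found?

The cluster almost certainly runs off the end of its contig, and the remaining genes are on another. antiSMASH analyses records separately and may not flag a fragment lacking core biosynthetic genes.

- Search the whole assembly with the missing reference proteins using tblastn, which also finds unannotated genes. Expect consecutive hits near a contig end, possibly across several contigs.
- Order those contigs against the reference, check their connections in the assembly graph with Bandage, and confirm each join by PCR and Sanger sequencing.
- If nothing turns up, search the unfiltered assembly and raw reads, since short or poorly covered contigs are often discarded.

If the break lies within repetitive PKS or NRPS modules, Nanopore sequencing and a hybrid assembly are usually the quickest way to close it.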